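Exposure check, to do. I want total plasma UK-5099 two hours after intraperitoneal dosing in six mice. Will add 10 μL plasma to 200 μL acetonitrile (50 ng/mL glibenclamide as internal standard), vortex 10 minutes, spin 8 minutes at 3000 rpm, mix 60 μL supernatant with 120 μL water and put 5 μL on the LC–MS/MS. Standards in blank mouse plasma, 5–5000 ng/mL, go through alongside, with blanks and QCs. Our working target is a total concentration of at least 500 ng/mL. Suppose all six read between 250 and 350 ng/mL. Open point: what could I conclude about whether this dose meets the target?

For a true concentration of 500 ng/mL to read as 250–350, the assay would have to under-report by 30–50% in every mouse. The question is whether any step could do that to the samples without doing the same to the standards.

One candidate is incomplete recovery, since UK-5099 is a lipophilic acid likely to bind albumin. Twenty volumes of acetonitrile with ten minutes of mixing should denature the protein and release bound drug, as a total measurement requires. The standards are also made in mouse plasma and extracted alongside, so any proportional loss to the pellet is built into the calibration.

Another is ion suppression that glibenclamide fails to track. The overall dilution is 63-fold, so each injection carries the extract of only about 0.08 μL of plasma, and ordinary suppression is shared by the standards. Dosing vehicle is absent from the blank plasma, but it would have to coelute and selectively remove about a third or more of the analyte response, which is unlikely at this dilution. A reading of 300 ng/mL corresponds to about 24 pg injected and lies 60 times above the lowest standard, well within the calibrated range.

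Provided the blanks and QCs pass, the conclusion is that this dose does not meet the 500 ng/mL total plasma target at two hours. All six mice reach only 50–70% of it, a shortfall beyond the usual assay tolerance of about 15%. The concentration may have been higher earlier, but meeting the target at two hours would need a revised dose or formulation. If exposure is proportional to dose, roughly doubling it would give 500–700 ng/mL, subject to tolerability and a repeat measurement.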